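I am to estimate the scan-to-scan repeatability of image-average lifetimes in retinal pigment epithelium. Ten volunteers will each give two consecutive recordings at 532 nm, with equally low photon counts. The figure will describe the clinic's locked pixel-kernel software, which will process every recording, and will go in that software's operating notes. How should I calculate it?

This is an error estimate from repeats within one method, which makes me pause. Such estimates omit whatever the method itself contributes, and become too narrow when carried to another. In dim retina, pooling by cell can give longer mean lifetimes than kernels, possibly through better sampling of the slow tail. Labs' findings vary, so anyone switching should measure that offset.

But the trouble needs a claim that extends beyond the method tested, and mine doesn't. The software is locked, and its repeatability is the very quantity requested. Variation between methods has no place in that number.

I'll do the ordinary calculation. I'll process both recordings as usual, subtract each volunteer's two image averages, and report the mean difference and limits of agreement, with their uncertainty for ten people.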